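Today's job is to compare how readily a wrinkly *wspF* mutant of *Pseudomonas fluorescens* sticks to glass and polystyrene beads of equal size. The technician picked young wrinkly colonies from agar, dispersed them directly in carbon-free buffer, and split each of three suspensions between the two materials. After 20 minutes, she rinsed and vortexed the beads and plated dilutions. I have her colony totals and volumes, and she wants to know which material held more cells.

Can I treat these totals as counts of the wrinkly mutant? I would hesitate if the cells had gone through a shaken overnight and another day of growth with beads. Those generations allow smooth variants, spared the cost of excess matrix, to become a substantial share of the population, and I would need to score both types before and after attachment.

These cells went straight from wrinkly colonies into buffer without a carbon source, for only 20 minutes. There was no liquid growth in which a rare variant could outmultiply the rest, so I can use the totals as they stand.

For each bead, I will multiply colonies by the dilution factor and the recovery volume, then divide by the volume plated. Both materials received the same suspensions, so I will take the polystyrene-to-glass ratio within each pair and report all three ratios with their geometric mean. I will describe the outcome as initial attachment, measured in recoverable colony-forming units.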